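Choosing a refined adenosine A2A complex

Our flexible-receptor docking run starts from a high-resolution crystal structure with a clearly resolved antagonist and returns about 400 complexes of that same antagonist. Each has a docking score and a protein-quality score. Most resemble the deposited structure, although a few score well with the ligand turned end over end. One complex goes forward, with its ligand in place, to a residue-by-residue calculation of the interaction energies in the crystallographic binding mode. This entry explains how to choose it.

Choose a well-scored complex that reproduces the crystal pose.

That rule is risky when the ligand will be removed and the empty pocket used to screen other compounds. A pocket shaped around a flipped pose may recognize other actives well, so screening projects need to benchmark models with varied contacts. Here the ligand stays in place, and its observed binding mode is the subject of the calculation. Agreement with the crystal is therefore the right criterion.

1. Superpose every complex on the crystal using the backbone atoms around the pocket. Fitting on the ligand would hide any shift or rotation within the site.

2. Calculate the ligand's heavy-atom RMSD without refitting, allowing for symmetry-equivalent atoms. Otherwise, a harmless turn of a symmetric ring will count as an error.

3. Discard poses above 2 Å, and tighten that limit if many remain. Reversed poses go too, however well they score, because their energies would describe a different binding mode.

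4. Require the hydrogen bonds and aromatic contacts seen in the crystal. A low overall RMSD can conceal one broken contact, which would distort that residue's contribution.

5. Rank the survivors by an equally weighted sum of normalized docking and protein-quality scores, with both oriented in the same direction. Using both helps avoid a good ligand fit obtained by straining the protein.

6. Inspect the leaders against the electron density, checking side chains, clashes and bridging waters, and assign sensible protonation states. Interaction energies are sensitive to these details.

7. Take the highest-ranked complex that passes, and record its RMSD and contacts so that others can check the choice. If none passes, use the prepared crystal structure after a restrained minimization, since it already holds the pose you need.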